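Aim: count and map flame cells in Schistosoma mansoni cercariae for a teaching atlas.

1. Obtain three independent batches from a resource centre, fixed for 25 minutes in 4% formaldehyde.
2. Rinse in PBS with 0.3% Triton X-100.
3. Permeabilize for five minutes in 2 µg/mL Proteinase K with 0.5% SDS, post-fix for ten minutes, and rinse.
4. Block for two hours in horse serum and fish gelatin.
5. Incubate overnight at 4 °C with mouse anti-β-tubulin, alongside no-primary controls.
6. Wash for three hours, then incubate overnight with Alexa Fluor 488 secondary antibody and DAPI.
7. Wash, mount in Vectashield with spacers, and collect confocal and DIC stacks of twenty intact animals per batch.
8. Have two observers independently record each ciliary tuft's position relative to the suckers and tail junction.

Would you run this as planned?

A flame cell carries a tight bundle of cilia, so tubulin gives us a concentrated target, provided the antibody can reach it. Cercariae have a glycocalyx and tegument that resist penetration, which justifies the Proteinase K and SDS. Digestion could damage tissue or detach tails, but it is brief, dilute and followed by post-fixation, and we only score intact animals. Overnight incubations should be ample for something this small.

Could background fool us? The acetabular glands can fluoresce or bind reagents, but they are large structures unlike compact tufts, and blocking and no-primary controls address them. Spacers limit flattening, while confocal stacks separate overlapping structures. The suckers and tail junction give us landmarks even when animals have contracted differently.

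Next we need to ask what else contains tubulin. Nerves and sensory endings will stain, but long fibres and fine surface cilia should be easy to distinguish from internal bundles. The closer mimic lies within the excretory system itself, because the main collecting ducts carry ciliated patches. These are real internal tufts, near the flame cells and similarly paired. With only roughly ten to twelve flame cells expected, including a few duct patches would noticeably distort the atlas. The no-primary control would be clean, and both observers could agree perfectly, since step 8 asks them to record every tuft.

Fortunately, the planned images should let us separate them. A flame cell sits at the blind end of a tubule, with a nucleus capping the base of its compact, tapering tuft. Duct cilia lie along a continuing tube and generally lack that arrangement.

We should run the staining and imaging as written, with one precaution at step 8: count a tuft as a flame cell only when its shape, adjacent nucleus and terminal position support that identity, recording duct patches and doubtful tufts separately. I am fairly confident the preparation will work, and moderately sure that counting every tuft would risk an overcount.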